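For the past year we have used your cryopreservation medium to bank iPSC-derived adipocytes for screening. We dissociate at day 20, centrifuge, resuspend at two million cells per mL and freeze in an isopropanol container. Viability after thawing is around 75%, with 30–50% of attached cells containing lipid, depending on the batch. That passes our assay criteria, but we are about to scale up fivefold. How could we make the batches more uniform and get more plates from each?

Your process is sound, but I would check the centrifugation step first. Adipocytes pellet in some cultures and float in others, so you may be discarding a variable share before freezing and again after thawing. Count lipid-positive cells after dissociation, in each pellet and supernatant (including the surface) and after attachment to locate any loss, then try these on a split batch.

1. Keep any floating cells. Spin at 150–200 g for 5 minutes and, if the top layer holds adipocytes, combine it with the pellet, carrying over little liquid so the cryoprotectant stays at strength.

2. Try freezing at day 12–14 and finishing differentiation after thawing. Cells with smaller droplets generally pellet and survive better, though you would need to revalidate the assay.

3. Standardize filling. Pool the harvest and remix every few vials, since adipocytes can rise or settle. Work in lots that start cooling within 10–15 minutes of meeting the medium.

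4. Keep cooling consistent. Use a controlled-rate freezer at 1°C per minute, or identical, well-spaced containers, and transfer to vapor-phase nitrogen the next day.

5. Titrate seeding density on coated plates, since fewer cells per well may still pass.

If batches already differ before harvest, work on starting confluence and induction reagent lots instead. Before scaling fully, compare first, middle and last vials from an intermediate run against your current bank.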